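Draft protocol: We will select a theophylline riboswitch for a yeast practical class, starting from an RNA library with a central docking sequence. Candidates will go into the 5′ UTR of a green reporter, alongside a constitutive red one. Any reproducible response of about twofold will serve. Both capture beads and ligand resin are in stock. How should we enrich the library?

Comments: An enrichment step can exclude good candidates for reasons unrelated to their performance. Capture-SELEX does so when aptamers fold up their docking sequence and cannot attach to the beads. That costs you something if you need the exceptional regulator that may be among them. Your target is about twofold, however, and capture is an efficient route to moderate switches. Use it alone.

1. Run about seven rounds, eluting for five minutes with roughly 100 µM ligand.
2. Stop once elution has clearly risen for two rounds.
3. Presort for expression, then measure about 100 clones with and without ligand, normalising green to red.
4. Retransform a suitable clone and confirm its dose response.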